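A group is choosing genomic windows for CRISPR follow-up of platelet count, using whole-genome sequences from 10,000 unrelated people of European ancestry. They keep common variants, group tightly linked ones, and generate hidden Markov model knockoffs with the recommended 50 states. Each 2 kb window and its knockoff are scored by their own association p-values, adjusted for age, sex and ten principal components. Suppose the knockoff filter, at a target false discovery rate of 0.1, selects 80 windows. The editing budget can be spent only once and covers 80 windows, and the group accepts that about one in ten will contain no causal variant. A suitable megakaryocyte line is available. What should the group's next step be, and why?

Eighty selections fit the budget, and the target rate matches the group's tolerance. What I need to know is whether the filter's false discoveries mean the same thing as theirs, namely windows containing no causal variant.

Several worries seem small. Unrelated Europeans and ten principal components should leave limited confounding for common variants. Eighty discoveries is well above the ten or so that the filter needs to operate. With very few hidden states the knockoffs would reproduce linkage poorly, while far more would bring diminishing returns, and fifty is reasonable for common haplotypes, though still an approximation.

The window size gives me more pause. At hundreds of kilobases, a window would usually contain both a causal variant and its close proxies. At a single base, most associated positions would merely be proxies. Tight linkage in Europeans often extends over tens of kilobases, so 2 kb lies towards the latter end. Grouping linked variants supports a claim that a group contains a signal, but does not say which of the windows it spans holds the cause.

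The scoring makes this matter. Each window's own p-value includes association borrowed from its neighbours. With exact knockoffs and matching units of inference that is legitimate, because a null window's knockoff borrows equally. Here, a noncausal window sharing a group with a causal variant can beat its knockoff systematically. Even outside that group, slightly underreproduced linkage could favour the real window near a strong platelet locus, and a larger sample would sharpen that bias. I therefore see a real risk of well over eight empty windows, although I have not shown that there are.

I would hold the editing for one calibration on the existing genotypes. The group should repeatedly simulate platelet-like traits with known causal variants, run the unchanged pipeline, and count the fraction of selected windows that physically contain none. They should commit the budget to this list only if that fraction is near one in ten. I think it is more likely than not to come out higher, and I am quite sure that this inexpensive calculation should precede an unrepeatable experiment.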